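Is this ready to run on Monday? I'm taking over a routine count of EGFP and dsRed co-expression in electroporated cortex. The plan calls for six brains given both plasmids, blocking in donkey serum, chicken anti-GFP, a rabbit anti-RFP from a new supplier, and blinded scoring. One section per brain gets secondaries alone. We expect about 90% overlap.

What bothers me is that no sample challenges a primary with only the wrong target. A probe that binds both targets manufactures overlap, and when overlap is expected, the failure looks like success.

My secondary-only sections can't reveal that, because they lack the primary in question. If anti-RFP binds EGFP, I could report 90% even though far fewer neurons express both.

Some rabbit anti-RFP antibodies do stain EGFP-only cells, while dsRed-only cells look properly red-only. Ours may well be specific, but until I show that, overlap won't establish co-expression. So we aren't ready.

I'll obtain EGFP-only and dsRed-only sections, fixed the same way, and give them the complete stain and identical imaging. I'll check both bright and dim EGFP-only neurons for red. Any signal that disappears on omitting anti-RFP means changing that antibody and retesting. Scoring starts when my thresholds reject EGFP-only neurons and retain dsRed-only ones.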